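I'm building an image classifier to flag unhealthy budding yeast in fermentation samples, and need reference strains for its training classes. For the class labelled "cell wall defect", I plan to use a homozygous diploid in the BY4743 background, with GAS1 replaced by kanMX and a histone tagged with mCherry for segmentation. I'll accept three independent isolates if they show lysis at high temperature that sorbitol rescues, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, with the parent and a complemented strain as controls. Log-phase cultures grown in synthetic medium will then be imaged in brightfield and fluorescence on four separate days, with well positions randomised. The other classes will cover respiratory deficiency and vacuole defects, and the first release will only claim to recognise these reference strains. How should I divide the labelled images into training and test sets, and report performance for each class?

Your split should follow the cultures, because cells from one well or session share focus, illumination and growth history. Dividing individual cell images at random would risk rewarding the classifier for recognising those shared features. Four days and three isolates let you test on both an unseen session and an unseen isolate, provided every class is imaged each day.

I see little reason to alter the strain work. Losing GAS1 weakens the wall and typically gives rounder, larger cells, so there should be something visible in ordinary log-phase culture. A secondary mutation could mislead you, but independent isolates and complementation address that. An isolate might miss one of your acceptance criteria, but you would discover this before imaging. Randomised wells deal with position effects, and the histone tag should not give away the label as long as it is common to all classes and used for segmentation. The classifier may well learn the shape of gas1 cells rather than wall damage generally, but that is compatible with a release claiming only to recognise these strains.

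Go ahead as planned, with the tagged parent as the healthy class. In each fold, test on one isolate per class from one day, and train on the other isolates from the other three days. Rotating through the combinations gives twelve folds. For any class with only one isolate, hold out the day alone and say so. Keep all tuning within the training portion of each fold. Report precision, recall and sample counts for each class, the confusion matrix, and how often healthy cells are flagged. Show results by day and isolate, with their range, since the folds overlap and thousands of cells do not amount to thousands of replicates. State the class proportions beside precision, then train the released model on all the images.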